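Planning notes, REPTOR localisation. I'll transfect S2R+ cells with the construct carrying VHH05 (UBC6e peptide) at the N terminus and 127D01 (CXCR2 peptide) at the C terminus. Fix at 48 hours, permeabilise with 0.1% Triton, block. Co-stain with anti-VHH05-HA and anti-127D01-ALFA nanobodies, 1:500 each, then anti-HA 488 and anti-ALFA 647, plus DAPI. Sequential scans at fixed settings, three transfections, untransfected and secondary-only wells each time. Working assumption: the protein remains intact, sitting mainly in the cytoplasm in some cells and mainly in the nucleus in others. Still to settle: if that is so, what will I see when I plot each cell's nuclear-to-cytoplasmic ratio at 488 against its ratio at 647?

Each channel reports accessible tag, detected through its nanobody and secondary reagent. An intact protein carries one of each tag wherever it goes. Differences in affinity, dye brightness and gain multiply the nuclear and cytoplasmic signals alike, so they cancel within each ratio.

Agreement could be artificial if each nanobody also bound the other tag, since both channels would then match even if the protein were cleaved. However, the UBC6e and CXCR2 peptides are unrelated, as are HA and ALFA, and cross-binding would have to approach the intended binding to conceal separated ends. That is unlikely. Untransfected and secondary-only wells do not test it, although singly tagged constructs would. With an intact protein, it would not change the predicted plot anyway. Spectral leakage between sequentially scanned 488 and 647 channels should be negligible.

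Additive background does not cancel. Autofluorescence, usually greater at 488, and nonspecific staining pull a dim cell's ratio towards that of the background. Without any tagged protein, cells would give weak signals and a cluster of ratios, as the untransfected wells will show. Subtracting that background and selecting clearly expressing, unsaturated cells should leave only a modest effect. Masking of one terminus by a nuclear partner could also tilt the relationship, but it would need to be strong and compartment-specific to disrupt it, and nothing given suggests that.

The points should therefore lie along a rising line close to the identity diagonal, best displayed on logarithmic axes. Mainly cytoplasmic cells will sit below 1 on both axes, mainly nuclear cells above 1 on both, and intermediate cells between them, with more scatter among dim cells. Cleavage followed by separation of the ends would instead move cells systematically off the diagonal. The expected agreement is consistent with intact REPTOR, although fragments that stayed together would look the same.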